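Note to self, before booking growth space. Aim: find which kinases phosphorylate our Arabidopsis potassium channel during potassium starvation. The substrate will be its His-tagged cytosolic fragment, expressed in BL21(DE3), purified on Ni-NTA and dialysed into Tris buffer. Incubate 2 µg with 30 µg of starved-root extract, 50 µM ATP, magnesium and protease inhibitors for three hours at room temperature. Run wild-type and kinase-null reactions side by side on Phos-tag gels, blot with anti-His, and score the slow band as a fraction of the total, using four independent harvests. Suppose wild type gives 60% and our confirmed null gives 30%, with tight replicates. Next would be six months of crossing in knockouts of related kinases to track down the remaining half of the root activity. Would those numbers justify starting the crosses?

With a confirmed null and four tight harvests, the drop from 60% to 30% would be good evidence that your kinase contributes, directly or indirectly. The crosses rest on something else, though, which is that the remaining 30% was produced by other root kinases.

Could it be leftover activity from the same gene? A confirmed null makes that unlikely. Root proteins probably aren't supplying the band either, since you detect the His tag, and clipping would usually give faster species. Three hours with little ATP and no phosphatase inhibitors does mean that band fractions aren't rates, so you shouldn't read 30 against 60 as exactly half the activity. But that affects the size of the residual more than its existence.

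What I can't find in your design is a measurement of zero. Every lane contains extract, so you don't know how much slow band the substrate gives without it. The fragment could acquire phosphate in E. coli, carry a contaminating activity through a single Ni-NTA step, or have a slower form unrelated to phosphorylation. Bacterial phosphorylation of a fragment that isn't itself a kinase is not what I'd normally expect, but any such background would appear in both genotypes and reproduce beautifully across harvests sharing one protein preparation. If the baseline is near 30%, your kinase could account for essentially all the added phosphorylation, leaving the crosses nothing to find. If it is near zero, there is real residual activity, although a crude extract also exposes the fragment to unrelated kinases it might never meet in a cell.

So no, I'm confident those numbers alone wouldn't justify six months, even though the residual may well prove real. First run the same substrate batch untreated and after a full incubation with ATP but no extract, beside the wild-type and null reactions. Include a lambda phosphatase treatment of the null reaction to confirm that its slow band is phosphorylated. Book the growth space only if null extract adds a clear, phosphatase-sensitive signal above that baseline.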